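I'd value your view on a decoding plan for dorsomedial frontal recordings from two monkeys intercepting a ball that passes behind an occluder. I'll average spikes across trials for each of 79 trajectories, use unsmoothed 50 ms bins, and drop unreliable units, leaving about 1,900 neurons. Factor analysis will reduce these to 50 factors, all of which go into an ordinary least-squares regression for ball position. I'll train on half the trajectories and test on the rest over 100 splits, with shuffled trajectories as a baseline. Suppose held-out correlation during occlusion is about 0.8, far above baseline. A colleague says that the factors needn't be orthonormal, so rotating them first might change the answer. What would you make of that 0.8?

Factor analysis identifies a subspace, and the axes within it are somewhat arbitrary, which is why I wondered about rotation. But think about what least squares does with those axes. It finds the best linear combination of all 50 factor scores. If we rotate them, even obliquely, we multiply the scores by an invertible matrix, and the fitted weights simply change by its inverse. The available combinations are the same, so the predictions are identical, including on held-out trajectories transformed in the same way.

For rotation to matter, you would have to keep only some factors afterwards, use a penalty that depends on the axes, or interpret individual factors. You are keeping all 50 in an unpenalised regression, so my objection goes away, and orthonormalising would give you the same number.

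I would take the 0.8 at face value. Ball position during occlusion is linearly decodable from the trial-averaged population activity, and the readout generalises to trajectories that the regression was not trained on, far better than your shuffled baseline. Go ahead as planned.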